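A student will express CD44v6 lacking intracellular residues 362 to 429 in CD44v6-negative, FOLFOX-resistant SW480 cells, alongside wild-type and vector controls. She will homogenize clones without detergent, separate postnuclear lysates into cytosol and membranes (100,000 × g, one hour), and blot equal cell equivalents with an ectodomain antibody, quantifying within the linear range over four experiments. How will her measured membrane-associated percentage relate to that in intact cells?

I first ask what holds this protein in a membrane. CD44v6 has a single transmembrane helix, and deleting intracellular residues leaves that anchor in place. Losing the tail can alter trafficking and binding to ERM proteins and ankyrin, but it does not make the receptor soluble. Without detergent, it should stay in the bilayer as membranes break and reseal, and the ectodomain antibody should recognize both constructs.

Could the fractions contaminate each other enough to mislead? An hour at 100,000 × g pellets nearly all membrane vesicles. A few tiny ones, or a disturbed pellet, might put a few percent of the signal in the supernatant. In the other direction, cytosol trapped in the pellet is a small part of the total volume and should hold almost no receptor. Changing the reading would take gross carryover, which transferrin receptor and a soluble marker such as lactate dehydrogenase would readily reveal.

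I also consider the discarded nuclear pellet, which takes unbroken cells and some large or cytoskeleton-bound membranes with it. That loss could be appreciable and could differ between mutant and wild type. However, it matters to the percentage only if there is a substantial soluble pool. If the true split were 98 to 2, losing half the membranes would still give about 96%. Blotting that pellet would be needed for a claim about total recovery or nuclear receptor, but it should barely affect this ratio.

I expect her measured percentage to approximate that in intact cells well, with both mutant and wild type almost entirely membrane-associated, roughly 90% or more, and no specific signal in the vector control. Equal cell equivalents let her calculate it directly as membrane divided by membrane plus cytosol. The figure includes endoplasmic reticulum, Golgi and endosomes, so the proportion at the cell surface would need a separate measurement, such as surface biotinylation.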